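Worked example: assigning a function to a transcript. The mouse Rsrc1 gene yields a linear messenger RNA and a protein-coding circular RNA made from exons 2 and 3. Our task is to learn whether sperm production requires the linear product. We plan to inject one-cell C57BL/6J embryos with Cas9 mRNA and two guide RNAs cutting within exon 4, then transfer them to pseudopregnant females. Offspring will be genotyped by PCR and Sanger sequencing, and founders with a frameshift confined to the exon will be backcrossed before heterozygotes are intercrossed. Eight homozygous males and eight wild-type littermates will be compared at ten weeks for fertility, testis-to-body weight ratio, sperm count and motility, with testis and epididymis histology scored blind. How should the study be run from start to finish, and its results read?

Exon 4 belongs to the linear message but lies outside the circle, so a frameshift there should disrupt the full-length protein and probably trigger nonsense-mediated decay. Could the circle be lost too? That would require disturbed transcription or back-splicing, and a small lesion within exon 4 leaves the promoter, exons 2 and 3 and their flanking introns intact. Decay of the message occurs after splicing and spares the circle. The design therefore separates the two products.

Establish the sequenced frameshift line, backcross to remove mosaicism and dilute off-target changes, and intercross heterozygotes. About one pup in eight will be a homozygous male, so allow roughly 65–80 pups. Confirm loss of full-length RSRC1 and retention of the circle in testis. At ten weeks, pair each male with wild-type females, record litters, then collect the sperm and tissue measurements, treating each male as one replicate.

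Reduced sperm counts with abnormal histology would show that normal sperm production requires the linear product. Results matching wild type would indicate that the full-length protein is dispensable under these conditions.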